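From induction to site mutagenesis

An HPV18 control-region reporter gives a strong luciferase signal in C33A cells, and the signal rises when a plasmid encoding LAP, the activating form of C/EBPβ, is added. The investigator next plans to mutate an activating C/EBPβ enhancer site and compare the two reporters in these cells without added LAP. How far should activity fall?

Expect little or no fall, although the same mutation lowers activity about fourfold in HeLa. Excess LAP may act indirectly, so induction does not prove that the site normally operates. C33A largely lacks the SWI/SNF ATPases BRM and BRG1, a plausible but untested explanation.

Before assigning an effect size, check these coactivators and run both reporters in C33A and HeLa, with a known activating-site mutant as control. Continue in a host where mutation reduces activity, since added replicates cannot compensate for an unresponsive one. Published findings conflict, so confirm the pattern in your own cultures.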